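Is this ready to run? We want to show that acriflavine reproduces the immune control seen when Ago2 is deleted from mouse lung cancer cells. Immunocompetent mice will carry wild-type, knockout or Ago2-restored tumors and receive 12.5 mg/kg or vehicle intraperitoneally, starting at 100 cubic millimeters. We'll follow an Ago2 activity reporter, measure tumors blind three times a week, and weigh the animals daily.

Most reviewers would first ask whether the knockout is just an odd clone, and your restored line covers that.

However, all your genetic controls vary the target in one compartment, while the treatment enters many. Such controls can link an outcome to the target there, yet miss what happens elsewhere. In your design, elsewhere includes the immune system, the very subject of your claim. Neither steady weight nor unchanged growth of treated knockout tumors excludes immune suppression, so everything could look right and the conclusion still be backwards.

Acriflavine can pass every check you list and halve growth, as deletion does. Yet deletion can triple intratumoral leukocytes and depend on adaptive immunity, while the drug roughly halves them and works without it. Its topoisomerase activity may injure dividing leukocytes, or host Ago2 may matter. The evidence is narrow and other groups' results vary, so find out what happens in your hands.

Make two additions before starting. Repeat the drug-versus-vehicle and knockout-versus-wild-type comparisons in Rag2-deficient mice, alongside the normal hosts. For each, divide mean volume with the intervention by mean control volume, and test the intervention-by-host interaction on log volumes. A ratio approaching 1 in deficient mice means that the benefit needs adaptive immunity, and an equally low ratio means that it doesn't. Also count CD45+ cells per milligram around day five, before sizes diverge much. Treat acriflavine as a substitute only if it agrees with the deletion on both tests.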